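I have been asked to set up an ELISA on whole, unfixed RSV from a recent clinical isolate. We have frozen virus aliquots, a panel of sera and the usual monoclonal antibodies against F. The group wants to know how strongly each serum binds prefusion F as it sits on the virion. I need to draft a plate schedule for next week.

Most people would start by coating overnight in the refrigerator. However, many RSV isolates are less stable at 4 °C than at 20 °C. A sensitive one can lose much of its prefusion signal in a day while total F looks normal, so I would probably underestimate the antibodies we want.

I will coat in PBS at a controlled 20 °C for one to two hours, then block and use the plate immediately, since prefusion F also declines at that temperature.

Those conditions are untested starting points, so I need a pilot at both temperatures, sampled at baseline, my planned duration, 12 hours and 24 hours. Any cold purification counts as exposure. Triplicate wells with prefusion-specific AM22 give P, and matching wells with palivizumab, which binds both conformations, give T. After subtracting background, I will divide P/(P + T) by its baseline value and choose the best retention with adequate total signal.

Both antibodies will go on every assay plate. I will refrigerate only if this isolate proves tolerant for the full duration.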